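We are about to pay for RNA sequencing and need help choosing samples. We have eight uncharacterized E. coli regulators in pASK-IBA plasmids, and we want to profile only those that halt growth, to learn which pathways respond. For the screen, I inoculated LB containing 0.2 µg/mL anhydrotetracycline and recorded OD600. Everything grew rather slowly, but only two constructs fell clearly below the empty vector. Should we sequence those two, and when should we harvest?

Hold the order until you have repeated the screen with later induction. Anhydrotetracycline in the starting medium can hold back E. coli that carries nothing but the vector. Against that depressed baseline, some of your six rejected regulators may have looked harmless. Your sequencing reference could also consist of inhibited cells, which would muddy the expression differences. Testing inducer on the host alone will not settle this, because cells without plasmid can escape the effect.

First, set up three or more independent cultures of every construct and the matched empty vector in one host, plus plasmid-free cells in antibiotic-free medium. Start them at OD600 0.05 and let each reach 0.5 uninduced. Only then divide it, adding 0.2 µg/mL inducer to one portion and solvent to the other. Take readings at the split and at 30-minute intervals for four hours, with dilution to keep them linear.

Second, examine the empty vector. Its two curves should lie together. Induction at 0.5 has support in only a narrow set of conditions, so if they diverge, delay further or cut the dose, and confirm expression by blot.

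Third, rebuild the shortlist. Exponential fits will be poor this late, so use a preset two-hour endpoint and compute D = log2(final OD / OD at induction), followed by ΔD = D(induced) − D(uninduced). Keep regulators whose ΔD is reliably below the vector's. Check their cells for filamentation, which skews OD, and retest any large fusion with a small tag. Slow-acting candidates may need more doublings. For those, try the empty vector at 0.1, 0.25 and 0.5 and use the earliest harmless induction point.

Finally, prepare RNA under the validated schedule. Harvest each selected construct around the time its curves begin to separate, and collect induced empty-vector cells at the same interval after dosing.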